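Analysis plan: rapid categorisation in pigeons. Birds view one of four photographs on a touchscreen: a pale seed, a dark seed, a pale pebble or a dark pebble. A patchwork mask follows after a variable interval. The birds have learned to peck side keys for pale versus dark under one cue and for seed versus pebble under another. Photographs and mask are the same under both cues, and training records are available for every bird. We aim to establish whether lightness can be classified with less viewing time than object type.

**Prerequisite.** The tasks will be compared only after detection has been equalised photograph by photograph. Calibrating average accuracy is insufficient. If the mask conceals both dark objects best, a bird can earn food by pecking "dark" whenever nothing is visible. That habit gives no advantage on object type, so it would imitate faster lightness processing.

**Detection pilot.** Birds will learn a present/absent response, with half the trials blank. All photographs will be interleaved at target-to-mask onset intervals covering chance to ceiling, with mask position jittered to remove overlap cues. We will compute d′ = z(hit rate) − z(false-alarm rate) per bird, photograph and interval, using shared blanks and bootstrapped confidence intervals. Comparisons will focus on intermediate intervals, because the extremes conceal differences, and on whether poorly detected photographs share a key in either task.

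**Adjustment.** We will alter individual contrasts, change the mask or substitute photographs, and then retest. Residual inflation will be estimated as (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing two equally frequent categories and c is the proportion of unseen trials assigned to the first. Adjustment will continue until this is small relative to the predicted task effect.

**Main sessions.** Each photograph will keep its settings under both cues. Shared intervals will avoid floor and ceiling in both tasks. A detection block will be retained, and errors tabulated by photograph.

**Models.** For each bird, the probability of seeing is s = 1 − exp(−(interval/α)^β), with common β. Predicted accuracy is s + (1 − s)g, with g the task's probability of guessing that photograph's correct key. Blanks receive a separate curve for seeing absence. AICc will compare photograph-specific α values, shared across tasks, against task-specific values. If the former wins, we will not claim a processing difference.

**Limitations.** Support for this approach is slight and comes from human vision, so we will verify the match in the main sessions. Equal detection does not equate diagnostic features, and U-shaped masking would need a different function.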